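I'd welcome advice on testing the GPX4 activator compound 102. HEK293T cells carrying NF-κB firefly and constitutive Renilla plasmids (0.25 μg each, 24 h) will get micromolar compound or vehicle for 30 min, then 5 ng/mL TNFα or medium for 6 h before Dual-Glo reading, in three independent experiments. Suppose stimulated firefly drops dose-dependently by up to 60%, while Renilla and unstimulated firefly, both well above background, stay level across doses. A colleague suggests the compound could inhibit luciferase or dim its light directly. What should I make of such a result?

The telling detail is that unstimulated firefly stays level while well above background. Those wells contain the same enzyme, reagent and compound concentrations, so an inhibitor or light absorber that removed 60% of the stimulated signal should remove a similar fraction there. Renilla alone could not settle this, since it uses different chemistry, but the flat basal firefly answers your colleague's concern. Steady Renilla also argues against cell loss or a general fall in expression.

If the three experiments agree, conclude that compound 102 suppresses TNFα-induced NF-κB reporter activation dose-dependently, by up to 60%, while sparing basal activity. Report the firefly-to-Renilla ratios with the unstimulated series alongside.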